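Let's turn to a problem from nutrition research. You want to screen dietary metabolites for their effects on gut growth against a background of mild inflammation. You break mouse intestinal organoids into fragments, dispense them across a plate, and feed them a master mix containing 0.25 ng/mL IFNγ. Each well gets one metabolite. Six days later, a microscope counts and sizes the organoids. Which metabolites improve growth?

Freshly broken fragments are vulnerable to an IFNγ dose that they tolerate just 90 minutes later. Your master mix therefore cuts establishment, and your hits might merely protect wounded tissue. Solvent controls won't separate that from growth. So feed cytokine-free medium first, wait at least 90 minutes, conveniently a day, count, and then treat. Withdraw IFNγ after about four days, because five can drain the stem cell pool. Evidence for this timing is thin, so check it by comparing immediate and delayed dosing, each against vehicle, before you screen.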